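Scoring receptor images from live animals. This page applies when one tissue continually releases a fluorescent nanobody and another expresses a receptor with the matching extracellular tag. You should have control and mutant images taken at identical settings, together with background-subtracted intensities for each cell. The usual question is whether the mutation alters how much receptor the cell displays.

Reporting "dimmer, therefore less surface receptor" can get the direction wrong. Internalized label can remain fluorescent and outweigh surface label, so blocking endocytosis can darken cells.

1. Compare summed punctate and diffuse fluorescence in controls, verifying endosomes with markers, because interpretation depends on the dominant pool.
2. Score brightness and puncta separately. Losing both suggests reduced uptake when internal label dominates; membrane-dominated signals may brighten instead.
3. Check expression, retention and nanobody secretion, since each affects brightness.
4. Confirm with a surface-selective assay, because this pattern has not been widely tested.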